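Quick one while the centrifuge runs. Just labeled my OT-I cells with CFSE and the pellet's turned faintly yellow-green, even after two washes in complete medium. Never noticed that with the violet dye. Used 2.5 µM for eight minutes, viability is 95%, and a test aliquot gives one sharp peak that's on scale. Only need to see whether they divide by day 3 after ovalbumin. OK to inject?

Yes, go ahead and inject. A faint yellow-green pellet is normal with CFSE, because it is a fluorescein dye bound to proteins inside the cells and won't wash out. The violet dye is simply much less visible to the eye. Your labeling conditions are standard, and 95% viability with one sharp, on-scale peak is just what you want.

1. Resuspend in cold PBS or HBSS after washing out the serum, then filter and recount, since labeling usually costs some cells. Around 0.5 to 1 million in 100 to 200 µL per mouse is plenty.
2. Include a recipient without ovalbumin if you can. CFSE brightness drops substantially in the first day even without division, so that mouse marks the undivided peak better than today's aliquot.
3. On day 3, find the donor cells by a congenic marker if you have one, or by tetramer. OT-I cells can divide enough by then to approach the host background, and gating on CFSE alone would miss your best responders.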